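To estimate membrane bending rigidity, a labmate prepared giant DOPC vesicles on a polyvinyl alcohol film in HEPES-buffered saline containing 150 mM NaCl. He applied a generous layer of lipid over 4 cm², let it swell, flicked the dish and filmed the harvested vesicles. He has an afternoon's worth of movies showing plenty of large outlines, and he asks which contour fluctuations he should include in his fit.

Vesicles grown on polyvinyl alcohol in physiological saline form crowded, attached hemispheres, and jolting the dish releases them in packed groups. Flicking gives single vesicles at low salt, but his movies probably show membranes pressed against their neighbors. Contact restricts fluctuations and can change tension, so a fit that assumes a free vesicle would be unreliable.

He should check the movies for touching outlines and, if these dominate, prepare a fresh sample. For his area, about 5 µl of 1 mg/ml lipid, spread uniformly, leaves more room between vesicles. After at least two hours of vacuum and an hour under 1 ml of saline, he should harvest solely by softly pipetting 200 µl up and down close above the film. A sonicator is no shortcut, as it introduces tubules and debris and reduces vesicle size.

He can then use a cut tip to load a beta-casein-treated chamber and film only isolated, defect-free vesicles. The lipid amount is a first guess from qualitative observations, and he should decrease it if groups persist.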